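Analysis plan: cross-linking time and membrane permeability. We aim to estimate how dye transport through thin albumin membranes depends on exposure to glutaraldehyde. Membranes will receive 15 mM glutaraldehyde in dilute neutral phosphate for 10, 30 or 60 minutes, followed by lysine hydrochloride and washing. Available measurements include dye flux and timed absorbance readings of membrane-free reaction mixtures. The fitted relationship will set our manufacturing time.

We will select the quench before fitting permeability, because slow stopping lengthens every exposure. Extra lysine hydrochloride adds salt and may delay quenching without changing its endpoint. At constant pH, we will screen 20, 50, 100, 150 and 200 mM, with 50 mM plus 150 mM NaCl testing salt's contribution. Apparent conversion will equal corrected 437 nm absorbance divided by the high doses' shared 24-hour value. The best dose at 30 minutes will be used throughout. Because color is a proxy, we will check residual aldehyde before treating nominal exposures as accurate.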